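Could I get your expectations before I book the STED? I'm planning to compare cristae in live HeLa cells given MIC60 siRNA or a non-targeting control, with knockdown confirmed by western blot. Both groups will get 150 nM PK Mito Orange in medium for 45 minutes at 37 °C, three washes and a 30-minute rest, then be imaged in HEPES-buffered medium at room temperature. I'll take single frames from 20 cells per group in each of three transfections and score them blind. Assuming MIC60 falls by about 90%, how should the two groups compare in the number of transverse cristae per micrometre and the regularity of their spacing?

I start with what this imaging relies on. PK Mito Orange works well in thin, adherent cells such as HeLa, whose polarized mitochondria concentrate the dye and whose lamellar cristae often lie across the tubule, far enough apart for STED to resolve many of them. Your controls have those properties, so I mainly need to ask whether the knockdown keeps them.

MIC60 loss can lower membrane potential, which could dim the stain and hide cristae. However, depleted cells generally remain polarized enough to label, and the signal would have to fall until membranes became untraceable to create a false loss. I expect modest dimming at most. The geometry will change more, but that is the phenotype: MIC60 is central to forming crista junctions, and a 90% reduction should leave many cristae detached, stacked lengthwise or curled into concentric layers.

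I also wonder whether the cationic dye could impair respiration even in the dark. At sufficient loading it could, but to change this comparison it would need to remodel control cristae drastically, or damage the knockdown selectively, within little more than an hour. At 150 nM, followed by washing and a rest, that is unlikely. A small respiratory effect would not reproduce the architecture of MIC60 loss, and single frames leave little opportunity for light-induced swelling.

I would book the STED and expect clearly fewer transverse cristae per micrometre, with less regular spacing, after MIC60 knockdown. Controls should show ladder-like runs, at roughly five to ten resolved cristae per micrometre in well-ordered stretches, with some natural gaps. Knockdown cells should show long stretches without transverse cristae, along with enlarged mitochondria containing arcs or onion-like membranes, and probably some nearly normal cells that escaped transfection. I would retain segments with no transverse cristae as zeros in the density measurement and score spacing only where enough remain to define intervals.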